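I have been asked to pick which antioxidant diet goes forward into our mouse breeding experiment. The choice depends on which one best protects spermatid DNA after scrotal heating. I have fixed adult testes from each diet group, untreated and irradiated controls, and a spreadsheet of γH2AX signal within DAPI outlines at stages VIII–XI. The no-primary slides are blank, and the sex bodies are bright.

Before ranking diets, I need to know whether that signal belongs to chromatin. The acrosome hugs the nucleus and may bind anti-γH2AX, so a diet that changes acrosome shape could look protective. This binding is unconfirmed, and labs disagree about round spermatids. My controls cannot settle it: omitting the primary removes cross-reaction too, and sex bodies show only that the intended target stains.

I'll add peanut agglutinin at 5 µg/mL, exclude bleed-through with single stains, and inspect sequential confocal planes 0.3 µm apart, stage by stage in normal testis.

Only where γH2AX follows the acrosome will I subtract an acrosome mask, dilated by measured blur, from the DAPI mask. Elsewhere I'll keep whole nuclei. For round spermatids, I'll calibrate on my control tissues, starting at twice nucleoplasmic background across two planes. Elongating cells carry genuine γH2AX around steps 9–12, so I'll compare background-subtracted means at matched steps.

Then I'll compare each animal unmasked, masked and with a wider margin, logging excluded volume and unscorable cells. I'll recommend a diet only if its advantage survives and a second antibody and TUNEL agree.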